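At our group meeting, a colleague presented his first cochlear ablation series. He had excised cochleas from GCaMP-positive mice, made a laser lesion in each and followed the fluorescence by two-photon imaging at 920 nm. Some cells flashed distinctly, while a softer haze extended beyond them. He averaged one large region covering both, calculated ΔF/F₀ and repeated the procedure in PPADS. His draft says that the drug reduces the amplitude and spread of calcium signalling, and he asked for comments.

The haze without cell boundaries is the detail to examine. Injured cochlear epithelium can produce such light with no indicator, probably through optical changes as supporting cells shrink. It fades in about a minute and responds to PPADS, so it could contribute to his amplitude, his spread and his drug effect. The distinct flashes are probably mostly calcium, but his large region mixes the two.

Above all, he needs to lesion indicator-negative littermates at the same age, turn, depth, power, gain and lesion size. Several are needed because the haze does not always appear. It has been characterised on only one microscope, so these animals will show how much it matters on ours.

In both genotypes, he should test PPADS within each cochlea at a fresh site, including drug-free pairs for order effects. He should identify expressing cells by GFP staining, outline them separately and compare ΔF as well as ratios. The claim holds if their response and its reduction clearly exceed those in negative tissue. Meanwhile, the draft should say "PPADS-sensitive fluorescence increase".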